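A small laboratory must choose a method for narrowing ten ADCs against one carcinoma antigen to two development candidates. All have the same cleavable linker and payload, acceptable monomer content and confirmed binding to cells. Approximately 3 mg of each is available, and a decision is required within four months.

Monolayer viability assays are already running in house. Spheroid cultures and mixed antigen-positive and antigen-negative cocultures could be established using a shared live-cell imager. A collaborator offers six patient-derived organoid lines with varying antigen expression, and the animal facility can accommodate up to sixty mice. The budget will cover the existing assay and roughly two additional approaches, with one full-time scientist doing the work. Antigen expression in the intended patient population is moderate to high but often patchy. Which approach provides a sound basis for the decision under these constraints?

Use monolayer assays, then spheroids, and let one reduced-dose xenograft study decide. With a shared linker and payload, bystander chemistry is similar, so antibody delivery and penetration are the useful discriminators. Don't eliminate on killing in culture: a moderate-affinity binder can look no better than a nonbinding ADC there, yet sometimes win in mice through deeper penetration and slower clearance.

Spend three weeks measuring binding curves, internalization and viability for all ten on high, moderate and negative lines. By week eight, test six specific internalizers spanning affinities and epitopes in spheroids, including some antigen-negative cells to mimic patchiness.

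Take four, preserving that spread, into a heterogeneously expressing xenograft, with vehicle and nonbinding ADC controls, at eight mice per group. A single 3 mg/kg dose needs under 1 mg per conjugate. Use the remaining twelve mice early to find a partially effective dose, since high doses hide differences. Dose by week ten and follow regrowth for six to seven weeks, then choose on response durability, tolerability and day 1, 7, 14 and 21 exposure.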